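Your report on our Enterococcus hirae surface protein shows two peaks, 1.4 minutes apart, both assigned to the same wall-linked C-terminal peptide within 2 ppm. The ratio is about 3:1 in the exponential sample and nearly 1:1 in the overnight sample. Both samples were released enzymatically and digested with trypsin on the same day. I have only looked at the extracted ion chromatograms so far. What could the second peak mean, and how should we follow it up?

My best bet is an isomer in the wall portion of the peptide. E. hirae uses D-aspartate or D-asparagine in its cross-bridges, and these can rearrange through a succinimide to give alpha and beta linked forms. The aspartate forms have identical masses, and accumulation in older wall would fit your overnight result. However, one sample per condition doesn't establish a trend, and the chromatograms can't identify the structure.

Other candidates are the same number of amidations at different positions, a different arrangement of cross-linked stems, or isoaspartate in the protein portion. If the assigned stem is a sugar-free tripeptide, a tetrapeptide that lost its first alanine to the release enzyme or a cellular hydrolase would also match, so check which end carries the alanine in step 2. If the assigned structure retains an unreduced sugar, exclude anomers first, although their ratio should be similar in identically handled samples.

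I'd follow up in this order:

1. Check the existing MS1 data. Confirm the charge and monoisotopic peak for both, and look for a larger species coeluting with either, since in-source fragmentation can produce an exact match.
2. Compare averaged MS/MS spectra from each peak. Matching protein ions with differing wall ions place the change in the anchor. Fragments shifted by 0.984 Da locate an amidation, while shifts of a whole residue suggest different connectivity. Identical fragments with different intensities suggest linkage isomers or stereoisomers.
3. If a reducing sugar is present, treat an aliquot with sodium borohydride. Anomers will collapse into one peak, 2.016 Da heavier per reducing end.
4. Repeat with three independent cultures per growth phase, splitting one preparation between a two-hour and an overnight trypsin digest. Warm, alkaline incubation promotes rearrangement, so a second peak that grows with digestion time points to handling. Same-day processing doesn't exclude that contribution.
5. If the difference holds, run targeted ETD or EThcD, which can give diagnostic isoaspartate fragments. Coinjection with synthetic standards is the fallback for a firm assignment.

Meanwhile, report them as two putative isomers and integrate them separately. A muropeptide profile from the same cultures would show whether the shift affects the whole wall or just this protein's anchor.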